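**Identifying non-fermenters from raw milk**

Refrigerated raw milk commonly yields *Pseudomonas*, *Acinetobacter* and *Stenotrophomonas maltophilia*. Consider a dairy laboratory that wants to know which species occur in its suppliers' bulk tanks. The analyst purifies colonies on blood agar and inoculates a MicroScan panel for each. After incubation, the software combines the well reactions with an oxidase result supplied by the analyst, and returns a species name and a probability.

The oxidase result becomes part of the biotype code, so a single positive entry can turn *S. maltophilia* into a different non-fermenter on the report. For this species, the reading can depend on the product used. The customary check with *Pseudomonas aeruginosa* and *Escherichia coli* shows only that a product distinguishes clear positives from clear negatives.

The essential precaution is to verify the product on *S. maltophilia* itself. Before starting, buy oxidase tests from two manufacturers. Apply both to the customary controls and to several confirmed isolates, preferably at least ten from outside the survey, because a lone strain may hide the difference. Sample the same overnight blood agar culture for both tests, and read each at its stated time.

Choose the product that gives negative readings for *S. maltophilia* while still detecting positive controls. Write down in advance that it determines the entry whenever the two conflict. Store an isolate on which they disagree for checking new lots.

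If you have to work with a product that gives unexpected positives, confirm all its positives with the other one. Repetition with the same product merely reproduces its bias. Log both readings, and never derive the entry from a known or expected identity. Some strains really are oxidase positive, so a reaction confirmed by both products stands.

When a non-fermenter's name conflicts with a reference identification, use the second product before setting up another panel. Recalculate the biotype with the new reading, leaving the wells unchanged. Recovery of the correct species with at least 85% probability points to the oxidase step. Report products, lots and results before and after retesting, including accuracy where references exist, and distinguish oxidase errors from panel errors.

These precautions rest on limited evidence concerning this species only, and they are not a validated protocol. The cause remains unsettled, so each laboratory should count how often its own products disagree.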